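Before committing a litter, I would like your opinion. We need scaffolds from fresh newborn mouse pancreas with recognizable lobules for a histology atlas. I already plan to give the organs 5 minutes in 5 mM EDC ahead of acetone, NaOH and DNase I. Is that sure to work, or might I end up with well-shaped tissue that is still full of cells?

You can rely on it for this purpose, because yours is the very tissue and procedure in which it works. Unprotected newborn mouse pancreas caves in during extraction and is left with interrupted basement membranes, although the alkali is weak and the exposure short. Crosslinked first, it looks much like native matrix, and cellular staining still vanishes.

Get the first bath right. Dissolve the EDC at 5 mM in 0.1 M MES, pH 4.7, keep the organs moving in it for 5 minutes at room temperature, and rinse with water. Resist extending it for insurance, since more crosslinking risks holding cell-surface proteins in the scaffold. Follow with two 1-hour acetone baths, 10 mM NaOH until transparent (around 20 minutes), and 500 U of DNase I at 37°C for 2 hours, with water rinses between reagents.

That assurance covers visible structure and cell removal. Most sulfated glycosaminoglycans will wash out, and unchanged stiffness is unproven. An atlas of lobular shape depends on neither, so use the litter as planned.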